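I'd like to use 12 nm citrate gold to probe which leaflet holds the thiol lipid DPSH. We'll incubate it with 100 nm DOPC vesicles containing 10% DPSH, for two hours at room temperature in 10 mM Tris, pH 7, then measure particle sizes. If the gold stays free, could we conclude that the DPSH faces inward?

Your probe is charged, and so is the molecule it is meant to find. When their signs match and salt is scarce, a target can push its own detector away, so that abundance looks like absence.

Outward-facing DPSH exposes an anionic phosphate, which repels citrate gold before an Au–S bond can form. Expect free gold even with plenty of external thiol. You would be inferring an asymmetry for which you had no evidence.

For reliable attachment, the vesicles must first be positive. To keep your composition, titrate them at 9 mg/mL with 1 M HCl until the zeta potential reverses, possibly near pH 2. Add one volume to 2.2 volumes of unacidified gold, in 50 µL portions three minutes apart. Stir for two hours and dialyze overnight against cold Tris, with thiol-free vesicles alongside. Acid might redistribute the lipid, so read any extra binding as evidence about the treated vesicles only.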